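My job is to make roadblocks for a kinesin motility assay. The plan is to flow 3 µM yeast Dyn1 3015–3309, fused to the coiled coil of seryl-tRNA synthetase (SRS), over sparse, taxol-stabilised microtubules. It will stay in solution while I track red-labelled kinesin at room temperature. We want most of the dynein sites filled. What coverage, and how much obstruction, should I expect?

Any estimate needs an affinity, and I can't simply borrow one, because this is a switchable domain on an artificial support. Where sliding helices operate a switch, splicing them into a rigid carrier holds the switch at some setting. Which setting depends on the exact length of each helix.

So I need the value for these particular stalk ends. A start at 3019 gives the 85:82 register, whereas my start at 3015 behaves as the weak 89:82. Its Kd is around 8 µM, though that is imprecise. Assuming independent sites and little depletion, I get 3/(8 + 3), or just over a quarter covered. Kinesin would probably be hindered less than we intend, and I might credit it with dodging obstacles that were mostly absent.

I'll build the stalkless graft, with Dyn1 3097–3220 joined straight to SRS's helices and no flexible linkers. It binds about nine times more tightly, so the same 3 µM should fill around three quarters of the sites. I'll express it at 16 °C and purify at pH 8.0 to get a concentrated stock. If we want the native stalk on our obstacle, I'll use 3019–3309 with a K3077C/A3250C disulfide, and omit reductant from the motility buffer. The effect on kinesin remains to be measured in either case. Before tracking anything, I'll sequence both junctions and measure microtubule binding in that buffer, looking for a Kd near 1 µM from the graft.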